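**Handout: What else moves the score?**

A volunteer sees a beach photograph, is later shown a slightly different one, and answers "new". The test awards a point for noticing the change, although forgetting the first picture yields the same answer. Categories that are more easily forgotten can therefore appear better discriminated.

In habitat mapping, land cover scores are often merged from several maps. Where those sources conflict, no class scores highly, and a species recorded there can seem to avoid almost every habitat. In both fields, missing information is read as a finding.

**Exercise**

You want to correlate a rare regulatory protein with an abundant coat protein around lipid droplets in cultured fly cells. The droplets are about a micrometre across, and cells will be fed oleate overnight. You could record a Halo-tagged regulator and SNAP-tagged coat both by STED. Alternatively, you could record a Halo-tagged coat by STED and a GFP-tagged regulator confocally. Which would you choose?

**Solution**

One input will be much more thinly observed than the other. Wherever a score responds to the amount of information, a shortage can masquerade as a real difference.

Undetected regulator molecules correspond to the forgotten pictures and the conflicting maps. Under dual STED, chance would probably decide much of the regulator's profile, pulling the coefficient towards zero. You might then conclude that the proteins are arranged independently. The evidence comes from yeast peroxisomes, so for droplets this remains a suspicion.

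Choose the second design. Seeing a rare protein at the surface by STED does not make its profile suitable for correlation. Halo generally labels more densely than SNAP, so spend it on the coat, whose STED image defines the contour. Confocal GFP should gather more regulator signal at each position, at the price of limiting conclusions to about 250 nm. Check registration and pilot both designs in the dimmest cells. Switch to dual STED only if both of its profiles prove adequately labelled and reproducible.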